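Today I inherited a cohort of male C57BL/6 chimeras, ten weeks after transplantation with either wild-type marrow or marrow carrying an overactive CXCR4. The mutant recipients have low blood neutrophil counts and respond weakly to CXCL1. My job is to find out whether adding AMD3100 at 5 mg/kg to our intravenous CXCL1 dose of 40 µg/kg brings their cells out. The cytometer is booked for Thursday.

What I need most on Thursday is a timer. Injecting both agents during one restraint would be convenient, but these doses given together can kill mice rapidly, and my wild-type recipients would be at risk too. I will give AMD3100, return each mouse to its cage for 20 minutes, and only then inject CXCL1. That order and gap have been tolerated.

The danger is poorly documented, and not every lab sees the same thing. I will therefore check the spaced schedule in a few of our chimeras first, using our routes and watching throughout. We will settle humane endpoints in advance, and distress will halt dosing until we review dose, route and interval.

Controls will get matching vehicle injections. I will bleed before dosing, then one, two and three hours after the second injection.

Wild-type counts should climb about 10- to 14-fold, a roughly additive effect that at most about doubles either agent's response. Mutants could rise around 40-fold from their low start, so I will show absolute counts beside each count-to-baseline ratio.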